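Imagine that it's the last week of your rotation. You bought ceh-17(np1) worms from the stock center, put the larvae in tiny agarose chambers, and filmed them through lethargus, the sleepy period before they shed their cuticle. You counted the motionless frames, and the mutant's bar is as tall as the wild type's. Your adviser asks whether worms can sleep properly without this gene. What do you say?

Say that you don't know yet. Those worms arrived with a second mutation, fln-2(ot611), and something in their background, possibly that allele, covers up the sleep loss. Outcross them and quiescence drops. So check fln-2 by allele-specific PCR in everything, including the fathers for your cross. Backcross to confirmed wild type, keeping np1 and losing ot611, and film all three strains together. Then ask whether a long spell of movement earns a longer nap, by plotting one against the other. In wild type it does. In either mutant background that response is impaired, and your bars could never show it.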